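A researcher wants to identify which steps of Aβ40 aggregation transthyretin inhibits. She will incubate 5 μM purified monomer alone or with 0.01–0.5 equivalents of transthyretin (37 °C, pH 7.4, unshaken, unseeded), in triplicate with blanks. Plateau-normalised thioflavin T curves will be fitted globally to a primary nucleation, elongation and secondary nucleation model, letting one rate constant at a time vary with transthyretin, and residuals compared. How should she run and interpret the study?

Your main constraint is what an unseeded curve can reveal. It depends essentially on two products, the elongation constant multiplied by the primary nucleation constant, and the elongation constant multiplied by the secondary nucleation constant. Slowing elongation tenfold therefore gives practically the same curve as slowing both nucleation steps tenfold. Your comparison could favour elongation even if transthyretin leaves it untouched, or select the dominant nucleation effect and hide the other. This is a serious risk, because a protein that binds Aβ oligomers and fibril surfaces could readily affect both nucleation steps, and better residuals cannot resolve the ambiguity.

The plate also takes part in the reaction. Aβ40 can nucleate at plastic and air–water interfaces, and transthyretin may coat them. Even your lowest dose, 50 nM, is roughly enough to cover much of a well's wall, so use low-binding plates and a matched control protein. Dye interference is less worrying, since native transthyretin is stable at pH 7.4 and blanks handle its background. Keep the raw plateaus, though, because normalisation would conceal reduced fibril yield.

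I would keep the unseeded series, including several Aβ concentrations to establish reaction orders, and add two seeded series at the same transthyretin doses. With roughly 30% preformed fibrils, the initial slope reports mainly elongation. With roughly 1–2% seeds, primary nucleation is bypassed, so you can extract secondary nucleation once elongation is known. Then fit the unseeded data for primary nucleation, allowing more than one constant to change.

The likeliest result is a dose-dependent delay caused mainly by inhibition of primary and secondary nucleation, with little change in elongation. Unchanged heavily seeded slopes, delayed lightly seeded curves and an additional unseeded delay would establish that. Without the seeds, report only the changes in the two rate products.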